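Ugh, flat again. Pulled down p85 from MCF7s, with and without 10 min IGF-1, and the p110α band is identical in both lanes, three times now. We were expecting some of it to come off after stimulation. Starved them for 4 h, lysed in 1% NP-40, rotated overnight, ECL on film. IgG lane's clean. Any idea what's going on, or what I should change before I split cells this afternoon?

Your IP is probably fine. p85 and p110α form a very stable dimer, and IGF-1 activates it by recruiting it to phosphorylated IRS proteins, so p110α shouldn't come off.

Split as planned, and test recruitment instead:

1. Blot leftover inputs for phospho-Akt S473 today. MCF7s carry PIK3CA E545K, so basal signal may be raised. If there's no increase, use fresh IGF-1 at 50 ng/mL and starve overnight.
2. Reprobe your IPs for IRS-1 or phosphotyrosine, expecting a stimulated band near 180 kDa, with p110α as your recovery control.
3. Next run, include fresh 1 mM orthovanadate, shorten the IP to 2 to 3 hours, and use a digital imager, since film saturates easily.

If recruitment looks weak, pull down IRS-1 and blot for p85.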